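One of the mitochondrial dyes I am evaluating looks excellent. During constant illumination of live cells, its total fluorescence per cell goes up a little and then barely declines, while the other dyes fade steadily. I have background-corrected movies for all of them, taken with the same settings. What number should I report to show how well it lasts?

Report how many frames it takes to lose a fifth of the intensity inside mitochondria. That early rise is a warning, because dye can migrate from damaged mitochondria to the endoplasmic reticulum and keep contributing to your total. Your favorite may not really lead.

For every dye, rethreshold each frame to isolate mitochondria, and inspect the selections for stray reticulum. Divide their background-corrected mean by its value in frame one, then plot it with the normalized cell total. A widening gap suggests relocation. Assess off-target staining and mitochondrial swelling each on its own.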